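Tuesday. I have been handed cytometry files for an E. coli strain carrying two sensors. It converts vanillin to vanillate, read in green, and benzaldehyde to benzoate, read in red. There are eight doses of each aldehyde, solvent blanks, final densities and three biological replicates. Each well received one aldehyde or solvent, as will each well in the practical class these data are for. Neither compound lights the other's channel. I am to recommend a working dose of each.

Two sensors and two metabolized precursors make me ask whether the clean off-target channels are enough. They would not be if the cells were fed both compounds together. A substrate that gives no signal, and cannot become the ligand, can still amplify the response to the real precursor. Quinate does this to the benzoate-driven muconate signal in C. glutamicum ΔcatB, by a route that needs QsuB. For a mixed feed, I would want cultures with neither, each and both.

But no well here contains both aldehydes, and none in the class will. There is no second precursor present to alter the response to the first. The curves also come from the final strain, so any range lost by carrying two sensors is already reflected in them. Ordinary dose curves will answer the question.

First, I will apply the same cell gate to every file and take the mean fluorescence in the relevant channel.

Second, I will subtract each replicate's solvent blank, using response = F_dose − F_blank.

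Third, I will plot response against dose for each aldehyde, keeping the three replicates visible so that I can see the scatter and where the curve levels off.

Fourth, I will plot final density against the same doses and rule out any that clearly impair growth. Aldehydes can stress cells, so a falling signal at the top would not surprise me.

Fifth, I will choose a dose for each compound that sits well above background, below the plateau and within the range of normal growth.

Finally, I will write down those doses with the strain, medium and incubation time, and describe the readout as reporter fluorescence. The existing files cover all of this, so I can start now without setting up another plate.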